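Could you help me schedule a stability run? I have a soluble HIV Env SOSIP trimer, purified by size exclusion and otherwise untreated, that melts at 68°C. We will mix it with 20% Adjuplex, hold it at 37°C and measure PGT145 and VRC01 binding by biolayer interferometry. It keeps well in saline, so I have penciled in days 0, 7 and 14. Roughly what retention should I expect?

Expect no detectable binding to either antibody on day 7. Carbomer-lecithin adjuvants such as Adjuplex can erase binding to thermostable, unfixed trimers within three days at 37°C. Apex and CD4-binding-site signals fall together, so VRC01 is unlikely to outlast PGT145. The evidence covers few trimers, so pilot yours.

1. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, testing late samples at the lowest practical dilution beside an adjuvant blank.
2. For each antibody, calculate 100 × response at time t / untreated starting response, within the linear range. Do not divide one antibody by the other, because that hides shared loss.
3. Add an antibody to open forms and report its response directly. Run native gels too, since the trimer can vanish without that signal ever rising.

If decay is too fast, try saponin complexes, which leave about half the binding after a week, or cross-link with glutaraldehyde and repeat beside unfixed protein. Rapid loss in a tube does not by itself prove that the vaccine will fail.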